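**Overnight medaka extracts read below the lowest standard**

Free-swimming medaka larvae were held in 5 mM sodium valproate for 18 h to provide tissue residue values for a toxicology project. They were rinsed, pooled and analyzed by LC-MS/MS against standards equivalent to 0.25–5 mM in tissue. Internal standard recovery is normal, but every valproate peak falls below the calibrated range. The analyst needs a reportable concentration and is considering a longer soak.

A tissue residue is the balance of what has entered and what has left by the moment of collection. Mostly ionized drugs enter poorly, and both rates can change in a developing fish. A constant bath therefore guarantees neither high levels nor a plateau, and a longer soak could lower the signal.

In 6–7 dpf zebrafish, a reasonable expectation is that valproate reaches a few percent of a millimolar bath at 1 h and loses about two thirds of that overnight, giving roughly 1 : 3 : 1 at 5 min, 1 h and 18 h. Support is mixed even in zebrafish, so treat this as a possibility to test in medaka.

1. Lower the calibration range first. Spike blank larval matrix to represent 5–500 µM in tissue, using extract concentration = tissue concentration × pooled mass / extract volume. Overnight extracts may be as weak as those taken after minutes.
2. Replace the single endpoint with harvests at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Take at least six larvae for each, and run the series on three days.
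3. Give all samples the same 15-second rinse in 1% bovine serum albumin. Include a group rinsed immediately after dipping. Retained medium equal to 1% of larval volume would add 50 µM, potentially the whole signal.
4. Express results in µM by dividing ng/g by 144.2, with density assumed to be 1 g/mL.
5. Examine the curve before modeling it. Unless it flattens, report the highest observed level and the final level separately.
6. For a falling curve, measure drug and pH in the remaining bath, assess the larvae for toxicity and search for metabolites. A decline alone does not prove metabolism.

Pair each toxicological endpoint with a residue from the same time, and do not read whole-body residues as brain levels.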